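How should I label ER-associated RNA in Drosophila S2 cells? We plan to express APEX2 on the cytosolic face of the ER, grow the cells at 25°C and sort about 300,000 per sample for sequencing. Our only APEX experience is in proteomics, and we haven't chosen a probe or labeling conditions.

You are moving a method from one kind of target to another, and concentrations tend to travel along unexamined. What suffices for the original target may tag little of the new one. The proteomics dose, 0.5 mM, could leave your small samples with too little RNA for good libraries.

In HEK293T cells, 5 mM biotin-aniline improves RNA yield while staying specific, and the probe alone is barely toxic. Biotin-phenol at 5 mM also raises yield, but brings much more off-target RNA.

I suspect that fly cells behave similarly, but check. Load biotin-aniline at 0.5 and 5 mM for 30 minutes at your culture temperature, add 1 mM peroxide for 10 seconds, and quench. Measure recovery of a secretory mRNA and a nuclear RNA by RT-qPCR. Adopt 5 mM if secretory recovery rises and its ratio to nuclear recovery holds.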